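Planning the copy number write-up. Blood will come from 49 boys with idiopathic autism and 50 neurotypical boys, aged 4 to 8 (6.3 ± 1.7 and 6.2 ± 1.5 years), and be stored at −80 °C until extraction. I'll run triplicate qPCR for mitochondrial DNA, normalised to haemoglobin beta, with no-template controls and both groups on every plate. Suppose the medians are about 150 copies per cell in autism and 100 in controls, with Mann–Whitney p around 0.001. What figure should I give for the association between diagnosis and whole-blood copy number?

The qPCR responds to all mitochondrial templates in the extract, relative to a nuclear gene supplied by white cells. Platelets contribute mitochondrial DNA without haemoglobin beta DNA, so more platelets per leukocyte, or a different leukocyte mixture, could raise the ratio without any cell gaining copies. That could matter considerably for a claim about mitochondria within cells. It would still be a true difference in whole-blood copy number, which is the quantity requested.

A technical artefact would need to shift one group by about 0.6 PCR cycles relative to the other. Both groups share plates and storage conditions, so an offset of that size is unlikely with a common extraction method. The 0.1-year age difference is also far too small to explain it. Without an association, the medians should be similar, and a rank separation this strong would be rare.

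The figure to give is a ratio of medians of about 1.5, or 50% higher whole-blood mitochondrial DNA copy number in the autistic boys: approximately 150 versus 100 copies per nucleated cell, with p around 0.001. Add interquartile ranges and a bootstrap confidence interval from the individual data. Describe it as a whole-blood association, unadjusted for blood counts.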